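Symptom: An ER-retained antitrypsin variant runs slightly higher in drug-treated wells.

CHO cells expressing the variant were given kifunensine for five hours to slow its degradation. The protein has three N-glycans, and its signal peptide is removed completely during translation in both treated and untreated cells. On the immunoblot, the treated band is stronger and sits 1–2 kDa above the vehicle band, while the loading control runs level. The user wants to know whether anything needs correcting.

Nothing needs correcting, because this is the expected effect of blocked mannose trimming. A shift of this size is ambiguous when signal cleavage is slow, as with EDEM1, since extended dosing may let a heavier, uncleaved form build up. Your variant is fully cleaved under both conditions, which removes that possibility.

Three glycans keeping up to four extra mannoses at 162 Da each gain as much as 1.9 kDa. Describe the band as consistent with mannose retention, draw quantification boxes that cover both positions, and continue with the degradation analysis.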